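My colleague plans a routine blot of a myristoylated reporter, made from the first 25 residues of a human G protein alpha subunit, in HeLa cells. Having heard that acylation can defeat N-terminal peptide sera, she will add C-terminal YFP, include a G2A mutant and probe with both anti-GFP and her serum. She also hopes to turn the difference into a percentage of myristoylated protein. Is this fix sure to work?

For measuring total reporter, yes. The YFP epitopes are far from the acylation sites, so anti-GFP detects the protein with or without its lipids.

A difference between the two antibodies is less certain. Gly2-dependent acylation blocks recognition by an N-terminal serum on short Plasmodium calpain fusions, including those made in human cells, but her serum and reporter could behave differently. Her design handles both outcomes. She should blot the constructs together, probe for the tag, strip, reprobe with serum and compare serum-to-tag ratios. A distinctly smaller wild-type ratio shows undercounting, and an empty serum lane is no evidence of cleavage when the tag band is full size.

The percentage is the weak part of the plan. G2A removes myristate along with any nearby palmitate that depends on it, and either lipid could be responsible for a block. The serum therefore gives no specific measure of myristoylation.

She should run the blot as designed, quantify the reporter with anti-GFP, drop the percentage, and demonstrate acylation separately by labeling with tritiated myristate and palmitate.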